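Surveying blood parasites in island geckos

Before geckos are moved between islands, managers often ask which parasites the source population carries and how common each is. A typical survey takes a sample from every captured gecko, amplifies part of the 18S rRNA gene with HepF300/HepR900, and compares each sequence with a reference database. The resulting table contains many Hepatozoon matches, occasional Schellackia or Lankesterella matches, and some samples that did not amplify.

The usual practice is to assign each gecko the one parasite its sequence matches. This undercounts both Hepatozoon and co-infections. The primers were developed for Hepatozoon, yet in mixed infections they favor the eimeriorinids Schellackia and Lankesterella, whose product can dominate so completely that the trace looks pure. Steps 2 and 3 below correct this error.

1. Take blood and prepare smears. Expect tail tissue to miss roughly a third of the Hepatozoon infections detectable in blood. Salt and kit extractions are both suitable.

2. Treat every eimeriorinid sequence, whatever its quality, as establishing that genus while leaving Hepatozoon undetermined.

3. Resolve these geckos by hemogregarine-specific PCR, for example with HEMO primers, or by melt-curve qPCR. Visible gamonts also demonstrate hemogregarine infection. Because smears overlook light infections, "not detected" requires a negative independent molecular result.

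4. Where resources allow, screen the whole collection by qPCR, as light infections may account for more missed cases than masking. Use a uniform DNA concentration, such as 10 ng/µl, and plasmid standards spanning 5 to 500,000 copies. Place the cutoff where replicates begin to diverge by over one cycle.

5. Establish melting temperatures with local controls. A mixed infection may add a peak about 1–2.5°C above that of Hepatozoon. Confirm it by sequencing, and omit the sample from intensity calculations, since its fluorescence comes from two products.

6. Compare all methods for each parasite, counting any verified positive. For N geckos, of which P are positive and U remain unresolved, give detected prevalence as P/N to (P+U)/N.

A Hepatozoon-only result does not rule out eimeriorinids, since every method misses some and qPCR primers may favor Hepatozoon. Distinguishing close Hepatozoon haplotypes requires sequencing a more variable region. Finally, support for masking is sparse, and other primers may differ. Laboratories that need reliable co-infection figures should test mixtures of known composition.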